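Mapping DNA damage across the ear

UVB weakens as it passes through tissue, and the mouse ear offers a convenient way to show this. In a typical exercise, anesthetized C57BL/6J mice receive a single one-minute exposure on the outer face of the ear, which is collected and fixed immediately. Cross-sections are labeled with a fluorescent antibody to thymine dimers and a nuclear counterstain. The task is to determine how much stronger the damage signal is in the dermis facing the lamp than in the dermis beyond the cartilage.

The customary analysis compares the two faces within each ear, and its weakness is that the far face may mount a response of its own. This matters for dermal melanin after weeks of one-sided UVB, when shaded-face pigment can decline below normal and inflate the apparent gain. Such work requires unirradiated animals as the reference for each face and for the total.

Here, the ear is fixed directly after one brief exposure. Dimers form where photons are absorbed, and there has been no time for pigmentation to change. The paired comparison therefore answers the question.

Image both faces with identical, nonsaturating settings. Use the counterstain to outline dermal nuclei, measure their mean antibody fluorescence, and subtract the background for that face from a section prepared without primary antibody. Average the sections to give one near and one far value per mouse. Subtract far from near, and report the mean difference with its paired t confidence interval. Any damage from light reaching the far dermis is properly part of the gradient being measured.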